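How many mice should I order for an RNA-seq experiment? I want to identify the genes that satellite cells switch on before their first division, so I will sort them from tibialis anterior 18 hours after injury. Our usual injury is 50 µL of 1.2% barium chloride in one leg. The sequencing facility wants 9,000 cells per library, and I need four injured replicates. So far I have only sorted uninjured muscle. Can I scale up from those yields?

Inject 10 µL instead, and base your order on injured yields. Even 10 µL removes about half the satellite cells by 18 hours. Your usual 50 µL kills many more and postpones division, so you would sequence scarce, delayed survivors, although the muscle would eventually regenerate well.

Muscles per library = cells required ÷ conservative yield. Budgeting 1,800 cells per muscle gives five muscles per library, or twenty injured mice. That yield rests on limited evidence, so check it with an 18-hour pilot and uninjured controls before ordering.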